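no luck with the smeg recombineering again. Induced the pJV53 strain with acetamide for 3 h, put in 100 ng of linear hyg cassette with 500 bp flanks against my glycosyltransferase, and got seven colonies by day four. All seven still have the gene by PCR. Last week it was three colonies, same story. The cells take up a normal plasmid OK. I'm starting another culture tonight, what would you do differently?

I'd split tomorrow's cells between your cassette and one against a known dispensable gene, plus a no-DNA control. My best bet is weak recombineering, leaving you mostly background, since plasmid uptake doesn't test induction.

Tonight, start from frozen stock in 7H9 with kanamycin, Tween and 0.2% succinate, without ADC or glucose, which can blunt induction. Add 0.2% acetamide at an OD600 of about 0.4, induce for three hours, wash in ice-cold 10% glycerol and use the cells fresh. Use 300 to 500 ng of gel-purified cassette, DpnI-treated if amplified from a plasmid, and recover for four hours or overnight. Plate everything and wait seven to ten days, since glycosyltransferase mutants can be slow.

Meanwhile, check your existing colonies for hyg and both junctions. No hyg means spontaneous resistance, so use fresh plates with more drug. Hyg without junctions means ectopic insertion or template carryover. Correct junctions plus the gene mean a mixed colony or duplication, so restreak and retest.

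If the control knockout fails too, retransform with verified pJV53. If only yours fails, suspect essentiality, which is common among cell wall glycosyltransferases. Check published Tn-seq calls, then repeat with a second copy at attB or use CRISPRi. If the deletion works only with the second copy, try swapping that copy for a differently marked empty vector, alongside a gene-carrying control, before calling it essential. A mutant that is hard to isolate can still be viable, in which case the swap gives you your knockout.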